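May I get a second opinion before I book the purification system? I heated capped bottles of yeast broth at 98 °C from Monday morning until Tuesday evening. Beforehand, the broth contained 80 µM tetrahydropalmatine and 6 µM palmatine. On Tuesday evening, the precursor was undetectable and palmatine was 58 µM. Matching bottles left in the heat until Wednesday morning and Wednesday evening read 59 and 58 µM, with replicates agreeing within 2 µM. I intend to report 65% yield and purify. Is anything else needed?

Go ahead and book it. Your calculation correctly leaves out the palmatine present at the start: (58 − 6)/80 is 65%.

The time to hesitate is when someone ends the heating after a few hours because the precursor has mostly gone. At that stage, palmatine is usually still forming, probably from partly oxidized intermediates, and calling the deficit a loss can badly understate what the broth will give. Your palmatine, though, stayed level from about 36 to 60 hours. A full day without a gain beyond replicate error shows that further heating under these conditions has nothing useful to recover.

Cool and pool the bottles, clarify the broth, and purify as you normally would. Save a sample of the load so that you can calculate purification recovery separately. Report the starting concentrations, temperature and heating time alongside the 65% net yield, and list the remaining 28 µM as unrecovered without assigning a cause. Your Monday-to-Tuesday schedule will serve for further batches with the same medium, bottles and fill volume.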